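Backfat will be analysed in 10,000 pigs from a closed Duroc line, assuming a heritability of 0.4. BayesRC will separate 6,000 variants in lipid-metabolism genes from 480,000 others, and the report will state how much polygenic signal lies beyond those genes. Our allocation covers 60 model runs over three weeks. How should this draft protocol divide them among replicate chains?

Comments: The schedule depends on what repetition can verify when a small class competes with a large, correlated one. Minor effects are easily assigned to the wrong predictor, and the large class offers most of the wrong choices. Every chain faces the same imbalance, so extra chains only measure a distorted split more precisely.

A closed line is likely to have long haplotypes tying lipid-gene variants to outside SNPs. Sixty concordant chains might then overstate what the genes miss.

In cattle, on simulated evidence, an annotation containing all of several thousand causes can shed anywhere from a few hundred to about three thousand mostly tiny effects. For pigs this is a suspicion to test, since a crowded remainder could also reflect real loci. Spend most of the allocation on that test.

1. Use five runs for independent chains on the real data, checking convergence and tabulating counts by class and component.
2. Use ten for replicate phenotypes simulated on all 10,000 pigs at heritability 0.4, with the same classes and every cause in the lipid genes.
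3. Use forty for ten replicates each with 10%, 25%, 50% and 75% of causes outside, keeping five for reruns.
4. Write the report afterwards, naming every scenario that matches the real table. If the all-inside one does, claim no outside contribution from the counts.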